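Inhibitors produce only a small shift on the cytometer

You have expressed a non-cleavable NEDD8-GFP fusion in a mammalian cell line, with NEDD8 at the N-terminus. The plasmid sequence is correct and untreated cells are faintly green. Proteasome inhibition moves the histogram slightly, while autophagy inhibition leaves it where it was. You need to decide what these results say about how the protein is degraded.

Look at the junction before drawing conclusions. If NEDD8 runs directly into GFP, the protein is probably nearly nonfluorescent, and it may be piling up unseen. The faint signal could come largely from traces of cleaved GFP. Raising the dose or detector gain will not correct this.

1. Add a spacer between the domains. This is the essential repair. Eight residues can recover fluorescence without slowing degradation appreciably. Try two candidates where possible, and do not abandon a spacer because it contains lysine.

2. Limit cleavage by replacing glycines 76 through 78 of the NEDD8 precursor with alanine. Probe for GFP in lysates made with and without inhibitors. The fusion runs near 36 kDa and free GFP near 28 kDa. A full-length band says nothing about fluorescence.

3. Drive protein levels up in the cells you will actually use. Apply the ubiquitin E1 inhibitor MLN7243 for two to three hours at 10 µM. Expect only a doubling or tripling from blocking the proteasome or autophagy alone. Bacteria are no substitute, because the direct fusion is bright in E. coli.

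4. Divide each sample between cytometry and a blot exposed within its linear range. Compute (treated minus untreated mean fluorescence) divided by (treated minus untreated band intensity). Do likewise for a destabilized GFP known to fluoresce, loaded on the same gel. If your value is several times lower, try another spacer or measure by blotting, which also works for the direct fusion.

5. Stop translation with cycloheximide and blot a time course to make sure the rebuilt protein disappears quickly. A half-life of roughly half an hour is a reasonable guide.

6. Back up every negative flow result with a blot, especially for autophagy. The spaced reporter's fluorescence response is established only for E1 inhibition.

The evidence for this repair is limited, so repeat step 4 whenever the junction, fluorophore or host changes.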